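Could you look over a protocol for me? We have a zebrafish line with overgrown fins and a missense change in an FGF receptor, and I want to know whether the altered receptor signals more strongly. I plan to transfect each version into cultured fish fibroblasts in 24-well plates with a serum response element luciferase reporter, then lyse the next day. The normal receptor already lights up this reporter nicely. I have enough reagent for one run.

Harvest about 9 hours after adding the transfection mix, using 100 ng each of receptor and reporter plasmid per well. By tomorrow, both overexpressed receptors may have saturated the response, concealing even a threefold difference. Signaling through a cascade is insufficient reason to wait.

Divide each receptor's signal by that of neutral plasmid wells harvested alongside, then divide mutant induction by normal induction. Blot parallel wells for equal abundance. This timing rests on limited mammalian evidence, so check that both receptors clearly exceed the control, and go later next time if they don't.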